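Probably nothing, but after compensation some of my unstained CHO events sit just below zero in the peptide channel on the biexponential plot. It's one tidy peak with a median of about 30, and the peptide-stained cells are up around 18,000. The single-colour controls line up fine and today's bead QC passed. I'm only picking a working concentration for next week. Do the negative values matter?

No, those negative values are normal. Unstained cells have very little signal, and baseline subtraction and compensation leave some measurement scatter on either side of it. With a median of about 30, part of that spread naturally falls below zero, which is exactly what the biexponential plot is designed to show. Leave the compensation alone and keep those events in your gate, since excluding them would bias the background upwards.

Go ahead and choose your concentration from the medians of live singlets. For a clear positive or negative readout, take the lowest concentration that gives close to the best separation while staying on scale. If next week's experiment needs to detect competition or modest changes in binding, choose one on the rising part of the curve, around half-maximal signal. At 18,000 against 30, you have plenty of room to use less peptide. Keep the cell number, staining volume and detector settings the same so that today's choice carries over.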